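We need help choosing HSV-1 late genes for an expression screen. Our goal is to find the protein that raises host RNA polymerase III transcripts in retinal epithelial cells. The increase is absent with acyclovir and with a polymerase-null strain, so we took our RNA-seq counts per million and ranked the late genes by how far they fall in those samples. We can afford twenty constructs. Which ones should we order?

Hold the order, because these data do not establish that the trigger is late. Stopping the polymerase reduces viral RNA broadly, so your screen could exclude the real cause.

First obtain an ICP4 mutant, which expresses immediate-early genes heavily without replicating. Compare it with mock and your existing conditions. If it raises the host transcripts, verify flat genome copies, check late expression, and confirm induction by another assay. That result would remove the basis for a screen confined to late genes.

Next replace counts per million, which differences in host shutoff distort. Spike equal masses of total RNA before depleting rRNA, check that rRNA levels hold constant, and use one million times viral reads over spike-in reads.

Shortlist transcripts that are higher in every inducing infection than in the polymerase-null sample. Test existing deletion strains against their parents, since nonsense mutants retain the RNA and overlapping noncoding transcripts. If none is needed and induction follows total viral RNA, treat amount as a working hypothesis. Redundant products or a route peculiar to the mutant would remain possible.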